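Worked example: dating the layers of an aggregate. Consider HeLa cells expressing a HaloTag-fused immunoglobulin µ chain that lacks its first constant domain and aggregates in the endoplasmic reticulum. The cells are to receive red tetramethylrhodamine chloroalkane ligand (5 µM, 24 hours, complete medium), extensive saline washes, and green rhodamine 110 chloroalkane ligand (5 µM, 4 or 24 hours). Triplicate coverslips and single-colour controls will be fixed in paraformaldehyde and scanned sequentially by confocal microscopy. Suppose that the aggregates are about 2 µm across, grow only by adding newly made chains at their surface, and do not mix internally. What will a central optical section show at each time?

Each colour reports which ligand first reached a HaloTag, since binding is covalent and each tag reacts once. Green therefore means newly made only if the old tags were already filled. A day in 5 µM of permeant red ligand should essentially saturate them, and the green ligand can also enter cells. Red ligand lingering after the washes might label the earliest new chains, but it would have to persist for hours to erase the green layer. Without growth, you would see red aggregates amid green reticular signal from soluble chains, with no progressively brighter rim.

The other consideration is resolution, roughly 0.25 µm laterally and 0.7 µm axially. As a rough illustration, if four hours supplies 15% of the volume of a 2 µm aggregate, the shell is only 0.05 µm thick. If 24 hours supplies half, it is about 0.2 µm thick. Thin shells remain detectable, but blur into the red edge. A central section is thin enough to exclude most green from the top and bottom, so the core stays distinguishable.

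You should see a red core with a thin, fainter green rim at four hours, and a red core with a brighter, broader green ring at 24 hours. Expect some yellow at the boundary from optical overlap, especially early, without taking it as mixing or treating the apparent rim width as its true thickness. Any aggregates that formed after the switch will be essentially all green.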